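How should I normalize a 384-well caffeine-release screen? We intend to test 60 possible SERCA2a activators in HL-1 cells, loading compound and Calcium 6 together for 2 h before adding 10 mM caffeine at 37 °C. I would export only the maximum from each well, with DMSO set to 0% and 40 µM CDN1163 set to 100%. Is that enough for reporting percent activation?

Export the whole trace and normalize to DMSO alone. In your assay, CDN1163 changes duration as well as height: half-decay climbs with concentration from a few seconds to close to a minute. A candidate could match its maximum with a very different response, and your export would call them identical.

Collect 10 s of baseline, then read every 2 s for 3 min after caffeine. Report these for each well:

Relative amplitude = (peak − baseline) / mean (peak − baseline) of the 0.1% DMSO wells.

Half-decay = time from the peak until half of that rise has been lost.

Before committing all 60 compounds, run vehicle beside 1, 4, 12 and 40 µM CDN1163. Unless half-decay at your chosen concentration resembles vehicle, don't call it a clean 100%. If you want a control affecting height alone, a lower concentration is the first thing to try, provided you verify both the raised peak and the fast decay.

For the screen itself, keep CDN1163 as evidence that the cells respond, and report fold over vehicle with half-decay beside it.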